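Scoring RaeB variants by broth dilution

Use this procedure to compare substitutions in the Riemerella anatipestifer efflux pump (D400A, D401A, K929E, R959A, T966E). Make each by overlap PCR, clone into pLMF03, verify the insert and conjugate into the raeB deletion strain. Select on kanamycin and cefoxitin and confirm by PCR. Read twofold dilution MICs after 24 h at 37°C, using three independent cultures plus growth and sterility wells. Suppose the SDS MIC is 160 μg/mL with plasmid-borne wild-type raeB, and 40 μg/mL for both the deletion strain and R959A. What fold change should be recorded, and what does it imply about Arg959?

The relevant comparison is between R959A and wild-type raeB carried on the same plasmid in the same deletion background. Their MICs are 40 and 160 μg/mL, a difference of two dilution steps. The deletion strain also reads 40 μg/mL, so the variant restores none of the measurable protection. Rescue by the wild-type gene shows that the vector and expression arrangement work.

One alternative explanation is that R959A fails to accumulate, since missing protein and inactive protein would give the same MIC. This would require the single substitution to remove most of the pump from the membrane. That is possible, but the insert is verified, the expression signals are shared with the working control, and a change so late in the gene is unlikely to affect translation initiation. Moreover, the substituted residues resemble the transmembrane proton-relay set of RND pumps, with Arg959 the apparent counterpart of AcrB Arg971. Substitutions in that network generally leave an assembled but inactive transporter. Loss of activity is therefore the likelier explanation, although a membrane immunoblot would be needed to demonstrate it directly.

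The assay's resolution also limits the claim. A variant retaining a little activity could fall in the same well as the deletion strain. With only a fourfold window, the result cannot establish zero transport, but substantial retained protection should have given 80 or 160 μg/mL.

The entry should be a fourfold decrease in SDS MIC relative to the wild-type complement (a ratio of 0.25), with no change relative to the deletion strain. R959A fails to complement, indicating that Arg959 is important for RaeB-mediated SDS resistance and that alanine cannot replace it. This is consistent with a role in proton coupling, though the MIC alone does not establish that mechanism.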